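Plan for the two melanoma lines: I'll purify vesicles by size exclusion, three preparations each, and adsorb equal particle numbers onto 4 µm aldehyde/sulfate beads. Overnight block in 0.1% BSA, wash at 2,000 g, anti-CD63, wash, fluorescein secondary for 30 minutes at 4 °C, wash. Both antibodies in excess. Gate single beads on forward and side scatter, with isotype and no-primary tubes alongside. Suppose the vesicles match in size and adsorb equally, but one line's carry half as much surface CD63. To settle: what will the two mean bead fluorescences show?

With equal particle numbers, matching sizes and equal adsorption, your beads will carry the same average number of vesicles from either line. The accessible CD63 per bead should then differ twofold, and excess antibodies should carry that difference through to fluorescence. Even if the beads fill up with vesicles, both sets fill equally, so the ratio survives.

One possibility is that antibodies cross-link free vesicles into fluorescent clumps that get counted as beads. To move the mean, these would have to be reasonably numerous and scatter like 4 µm polystyrene. Your wash at 2,000 g leaves most free vesicles in the discarded supernatant before any antibody is added, and antibody excess disfavours large lattices. Vesicle clumps also scatter far less than these beads, so your single-bead gate should exclude nearly all that do form.

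Background is the more realistic influence. Bead autofluorescence and antibody sticking to incompletely blocked surface add signal to both samples, pulling the raw ratio towards one. Overnight BSA should cover most remaining sites, and your isotype and no-primary tubes measure what is left. For illustration, specific signals of 1,000 and 500 on a background of 50 would read as 1,050 and 550. The compression only becomes substantial if staining is weak, which is unlikely for a marker usually abundant on melanoma vesicles.

You should see the line with half the surface CD63 give about half the mean bead fluorescence after subtracting its isotype background. Each sample should form a single main peak, with the lower one shifted by about 0.3 decades on a logarithmic axis. Calculate the ratio from linear values at identical instrument settings, and expect the uncorrected means to differ by slightly less than twofold.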